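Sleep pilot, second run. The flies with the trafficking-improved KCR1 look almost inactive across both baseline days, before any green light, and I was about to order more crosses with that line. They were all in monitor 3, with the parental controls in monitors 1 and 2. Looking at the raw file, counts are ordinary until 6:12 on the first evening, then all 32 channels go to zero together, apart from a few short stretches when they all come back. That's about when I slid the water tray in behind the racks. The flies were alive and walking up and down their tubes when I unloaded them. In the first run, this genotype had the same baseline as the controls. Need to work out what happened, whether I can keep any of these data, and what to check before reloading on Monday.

Monitor 3 almost certainly lost its connection when the water tray nudged a cable. Thirty-two flies don't stop and restart in unison, and the brief recoveries fit a loose plug or damaged lead. Water splashed into a connector comes next, followed by a failing monitor. Nothing here counts against the KCR1 line, so order the crosses.

Check the status column in the raw file, which is column 4 in standard TriKinetics files, where 1 means valid data. Error codes starting at 6:12 would confirm a dropout. If the status stays valid, look harder at moisture or the monitor itself. Check monitors 1 and 2 at the same timestamps too.

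Keep the file, but mark everything from monitor 3 after 6:12 as missing, because sleep software can score those zeros as sleep. That includes the brief recoveries, since bouts are cut off at either end. The earlier counts show that the flies were active, but they're too short and too close to loading to serve as a baseline. The controls remain useful for baseline sleep and any effect of green light alone, but the genotype comparison needs repeating.

Before Monday, unplug the monitor, inspect it for moisture or corrosion, let it dry and replace the cable. Reconnect it and watch the live status while wiggling each plug and sliding the tray in. If it drops out, swap ports with a good monitor to see whether the fault follows the unit, and borrow a replacement if it does. Then pass a thin rod through every beam and record overnight with spare flies, running the green light schedule as well. Secure the cables above the tray's path with a little slack.

When you reload, put the tray in first and spread all genotypes across the monitors, so that one failure can't take out a whole group. Look at the live counts after you last touch the incubator and again the next morning.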